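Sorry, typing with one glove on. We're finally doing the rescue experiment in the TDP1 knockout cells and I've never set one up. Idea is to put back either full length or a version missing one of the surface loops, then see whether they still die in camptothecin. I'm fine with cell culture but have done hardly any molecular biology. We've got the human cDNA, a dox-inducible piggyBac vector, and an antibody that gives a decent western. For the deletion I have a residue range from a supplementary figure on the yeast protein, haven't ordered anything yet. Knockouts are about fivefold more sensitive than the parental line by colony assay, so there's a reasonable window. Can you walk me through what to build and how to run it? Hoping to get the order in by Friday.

Build full length, the loop deletion and catalytically dead H263A, with empty vector as your baseline. Don't order using the yeast numbers, because the proteins are too divergent for those to transfer. Superimpose the yeast and DNA-bound human structures from the PDB in ChimeraX, find the equivalent human loop, and check that it exists and is exposed. Mark residues near either end that touch the DNA, especially conserved arginines and lysines, and delete only the interior between them. Losing one such contact can make a dispensable loop look essential. Keep both catalytic HKN motifs intact, and bridge distant ends with two to four glycine/serine residues. Ask a structural colleague to check before Friday.

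If you also want the full yeast-equivalent deletion and it removes one of those contacts, order it with a version restoring just that residue, plus an alanine substitution there in full length. If the restored version rescues and the alanine mutant doesn't, blame that residue.

Have a vendor make and sequence the constructs in your vector, untagged, with a Kozak sequence and stop codon. Check that the deletion spares your antibody's epitope, or tag them all identically. If the cells still express Cas9 and the guide, add silent changes at its target. You also need piggyBac transposase plasmid, rtTA if your vector lacks it, and a selection marker the knockouts don't already carry.

Transfect a six-well plate with about 2 µg construct and 0.5 µg transposase per well. Start selection after 48 hours, continue until untransfected cells are dead and the pools have grown out, and use tetracycline-free serum. Titrate dox from 1 to 1,000 ng/mL for 48 hours, then choose doses giving roughly parental TDP1 levels by western, since overexpression can hide a partial defect. Confirm nuclear localisation by staining or fractionation.

Induce for 24 to 48 hours, then run your existing colony assay with and without dox, refreshing it every two days. Include parental cells and five or six camptothecin doses spanning both lines' sensitivities. Use triplicate wells in three independent experiments, normalising each condition to its own drug-free control.

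Full length should restore resistance, while H263A should not. An interior deletion that stays sensitive despite normal nuclear levels suggests the loop matters, whereas a poorly expressed one calls for a smaller cut. If full length fails despite good expression, try a second knockout clone. Rescue without dox usually means leaky expression, so compare against empty vector.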